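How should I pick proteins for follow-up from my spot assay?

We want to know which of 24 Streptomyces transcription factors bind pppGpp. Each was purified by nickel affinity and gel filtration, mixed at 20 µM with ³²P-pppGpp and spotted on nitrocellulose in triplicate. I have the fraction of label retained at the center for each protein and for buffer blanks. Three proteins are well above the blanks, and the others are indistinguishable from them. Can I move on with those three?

Most people would take the three clear positives and test specificity only on those, and that is the right choice here.

That order can lose targets when you screen overexpression lysates. Host GTP-binding proteins capture pppGpp in every well, and overexpressed ones can widen the plate's spread, so a selective binder may fall below a Z-score cutoff and never be retested. For such a library, you would screen everything both with and without 100 µM unlabeled GTP and keep hits from either pass.

Your proteins, however, are purified, and each is compared with buffer. There is no lysate background for GTP to suppress, and a strong signal from one protein cannot lower another's score. Rerunning the 21 negatives with GTP would have nothing to uncover.

Go ahead and titrate each of the three against trace probe, then fit fraction bound against protein concentration to estimate Kd. Add unlabeled pppGpp to confirm that binding can be competed, and test unlabeled GTP separately to assess selectivity. Include millimolar GTP if you want to argue that binding could occur in cells.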